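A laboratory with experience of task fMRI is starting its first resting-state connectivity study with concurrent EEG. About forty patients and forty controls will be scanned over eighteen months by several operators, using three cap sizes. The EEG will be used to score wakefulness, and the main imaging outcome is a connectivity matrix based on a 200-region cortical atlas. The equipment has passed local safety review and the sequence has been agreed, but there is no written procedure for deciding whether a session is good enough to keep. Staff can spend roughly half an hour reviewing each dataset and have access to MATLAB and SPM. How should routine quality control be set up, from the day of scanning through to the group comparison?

Use a one-page checklist and an automated MATLAB report, with each session marked pass, review or fail. Treat the thresholds below as starting points, and freeze them after about five pilot sessions, before comparing groups.

1. At scanning, log operator, cap size, cable route, impedances, medication, caffeine and prior sleep. Check clock synchronisation and triggers, and view the first EPIs for coverage and dropout while a repeat is possible. Record a minute each of eyes open and closed as a scoring reference.

2. Within two days, generate the report and spend ten minutes on the mean EPI, temporal SNR map, registration and carpet plot. Censor volumes with framewise displacement above 0.3 mm, and fail runs with a mean above 0.3 mm.

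3. Spend five minutes on parcel coverage. EEG leads can dim nearby cortex, and SPM's default masking threshold of 0.8 can silently remove it, so use an explicit brain mask with a lower threshold. Whether and where this happens depends on the setup, so compare dark patches on the mean EPI with the mask and cable route. Store coverage, relative intensity and temporal SNR for all 200 parcels, flag those under 80% covered, and treat those under 50% as missing.

4. Spend fifteen minutes scoring artefact-corrected EEG in 30-second epochs as awake, asleep or unscorable. Require at least eight minutes of awake, low-motion data, or five if runs are short, accepting noisier estimates.

5. Record the decision and reason, blind to diagnosis where possible. A second reviewer should check borderline cases and a random tenth.

6. Monthly, scan a phantom and plot metrics by date, operator and cap size. Interleave patients and controls across dates and operators so that drift cannot mimic disease.

7. Before the comparison, map parcel coverage across participants and retain parcels usable in at least 90% of each group. Compare exclusions, motion and wakefulness between groups, and check whether connectivity still tracks motion after denoising. For any dimmed parcels, check whether it tracks intensity loss too, since restoring coverage does not restore temporal SNR. Adjust for motion and cap size, then repeat with stricter limits and matched data lengths.

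Allow for roughly 20% loss, and rescan failures promptly where possible.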